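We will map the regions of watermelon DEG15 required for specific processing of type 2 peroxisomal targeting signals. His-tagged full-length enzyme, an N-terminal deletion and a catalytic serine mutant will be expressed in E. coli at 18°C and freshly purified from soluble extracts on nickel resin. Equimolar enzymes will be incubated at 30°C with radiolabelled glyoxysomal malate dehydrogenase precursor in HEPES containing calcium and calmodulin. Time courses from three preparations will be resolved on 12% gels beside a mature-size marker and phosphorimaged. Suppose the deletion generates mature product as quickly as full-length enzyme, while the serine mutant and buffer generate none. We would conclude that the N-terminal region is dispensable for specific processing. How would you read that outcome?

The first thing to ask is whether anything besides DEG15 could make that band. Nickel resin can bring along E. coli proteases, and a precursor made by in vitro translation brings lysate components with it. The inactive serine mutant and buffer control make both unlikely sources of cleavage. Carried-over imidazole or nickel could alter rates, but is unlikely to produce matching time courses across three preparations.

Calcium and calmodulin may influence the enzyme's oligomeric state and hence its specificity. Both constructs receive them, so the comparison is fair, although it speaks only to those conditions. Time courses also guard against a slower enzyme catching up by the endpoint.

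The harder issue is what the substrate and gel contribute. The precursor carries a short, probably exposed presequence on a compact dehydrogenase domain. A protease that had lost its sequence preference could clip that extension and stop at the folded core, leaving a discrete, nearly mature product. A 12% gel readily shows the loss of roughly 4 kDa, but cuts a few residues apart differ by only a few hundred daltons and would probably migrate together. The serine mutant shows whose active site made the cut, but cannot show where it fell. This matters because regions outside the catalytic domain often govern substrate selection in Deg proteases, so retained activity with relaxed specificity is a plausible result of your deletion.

Mapping the cut would settle this only if nonspecific enzymes miss the true junction. Do they? Reasoning cannot say, but limited experimental evidence on this precursor indicates that even an unrelated protease can cut it correctly. Bacterially made DEG15 can likewise process it yet leave other natural precursors uncut, despite calcium and calmodulin. Both your constructs might therefore be acting as general proteases, even with authentic product termini.

I would withhold the conclusion and treat this band only as evidence of proteolysis. Test both enzymes on thiolase and glyoxysomal citrate synthase precursors at 30°C, for three hours and overnight, with the same controls, and require mature products from both substrates. If full-length enzyme fails, these preparations cannot answer the question, and the comparison should move to complementation of a deg15 knockout plant.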